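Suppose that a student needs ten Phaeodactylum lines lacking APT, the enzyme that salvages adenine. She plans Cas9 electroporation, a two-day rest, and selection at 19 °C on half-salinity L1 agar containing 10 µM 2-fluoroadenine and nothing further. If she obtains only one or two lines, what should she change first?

Her medium supplies what the mutant should need in principle. Recipes reached by deduction can still recover new mutants badly, and because the missing cells leave no trace, suspicion falls on earlier steps.

Here the deduction is that adenine cannot help a cell unable to salvage it. A trial on wild-type cells would discourage her further, since it harms them. She would probably buy more Cas9 and go on losing knockouts at plating.

She should first add 5 µg/ml adenine to the selection agar, leaving the drug at 10 µM. For reasons still unknown, this substantially increases knockout recovery while unedited cells continue to be eliminated. Dividing her next transformation equally between the old and new plates will measure the gain. She should run guide-free controls on both, wait two weeks or more, and compare genotyped knockouts per cell plated.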